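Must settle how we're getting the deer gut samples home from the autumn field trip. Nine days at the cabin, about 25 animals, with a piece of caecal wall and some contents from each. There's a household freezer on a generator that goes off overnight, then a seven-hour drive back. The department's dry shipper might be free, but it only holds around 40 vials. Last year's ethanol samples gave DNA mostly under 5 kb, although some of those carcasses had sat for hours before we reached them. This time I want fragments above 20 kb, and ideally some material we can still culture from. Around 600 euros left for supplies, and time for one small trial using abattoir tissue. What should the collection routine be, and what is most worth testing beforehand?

I would use DNA/RNA Shield for DNA and reserve the dry shipper for culture samples, which suffer most from freezer cycling.

1. Sample as soon as possible, ideally within an hour of death, and record the delay. Decay may explain last year's short fragments.
2. Rinse the wall in sterile saline and cut it under 5 mm thick. Put about 200 mg each of wall and contents into separate tubes with 2 ml of Shield, in duplicate, and keep them cool. That takes 200 ml, so price it first.
3. Mix contents into reduced PBS with cysteine and 15 to 20% final glycerol, and put one vial per deer in the shipper. Use the other 15 spaces for snap-frozen tissue from the freshest carcasses.
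4. At home, extract with enzymatic lysis and wide-bore tips, since hard bead beating shears DNA.

The most useful trial is delay against preservative. Preserve abattoir caecum immediately and after four hours, in Shield, ethanol and homemade DESS, the cheap fallback. Hold for ten days, then compare fragment sizes with a snap-frozen control.

Book the shipper now and weigh it daily after charging to check it will last ten days with openings. Without it, keep glycerol vials among ice packs in an insulated box inside the freezer, and expect poorer recovery of anaerobes.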